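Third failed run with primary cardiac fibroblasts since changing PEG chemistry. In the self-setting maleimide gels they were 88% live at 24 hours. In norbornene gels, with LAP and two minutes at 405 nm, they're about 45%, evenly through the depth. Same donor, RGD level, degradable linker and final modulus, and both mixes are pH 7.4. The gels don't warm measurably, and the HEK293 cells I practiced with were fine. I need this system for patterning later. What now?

Radical injury during the cure is the likeliest cause. Maleimide gels set without radicals, and primary fibroblasts can be much more sensitive than HEK293 cells. Norbornene gels often finish curing within seconds to tens of seconds, so much of your two minutes may be generating radicals with little left to react with except cells.

I'd work through it in this order:

1. Find the minimum cure without cells. Measure irradiance at the sample, set 5 to 10 mW/cm², and try 10, 20, 30 and 60 seconds with 1 and 2 mM LAP (about 0.03% and 0.06%). Take the shortest exposure at which modulus or swelling plateaus.
2. Compare that with your current cure in one small cell experiment. Alongside, expose cells to light alone, LAP alone and complete precursor in the dark, then wash and plate them. Read everything at 24 hours. Death only in cured gels implicates radicals, while death with light alone calls for lower intensity.
3. In the same run, pretreat half the cells with 5 mM neutralized N-acetylcysteine in medium for two hours at 37 °C just before harvest. Even a mild cure can injure sensitive cells, and this supports their glutathione defenses. Wash three times with PBS before mixing, because its thiol competes with your crosslinker. Protection is likely partial and is uncertain for cardiac fibroblasts in PEG, so compare viability again on day seven. If you adopt it, treat controls equally, since it can dampen fibroblast activation.
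4. If the dark precursor kills, suspect impurities in the PEG norbornene, and dialyze it or change lots. If LAP alone kills, recheck the stock concentration and make it fresh.

Cure in PBS or HBSS, since riboflavin in medium adds photochemical stress, and move the gels into warm medium immediately. Change it after 30 minutes to clear leftover initiator.

If viability stays below about 80%, you can still pattern. Form the gel without radicals by Michael addition, using a formulation that leaves spare norbornenes, and let the cells recover for a day or two. Then soak in LAP and your thiol peptide and briefly illuminate the chosen regions. Include an exposed control without peptide, so light injury isn't mistaken for a patterning response.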